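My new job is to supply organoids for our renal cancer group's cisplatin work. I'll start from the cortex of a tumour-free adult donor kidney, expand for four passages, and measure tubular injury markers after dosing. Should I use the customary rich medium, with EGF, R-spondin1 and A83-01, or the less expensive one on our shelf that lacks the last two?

Primary tissue, repeated passaging and plenty of supplements make me ask which cells I'll be encouraging. A medium causes trouble when it gives an unwanted population the edge over the wanted one. That is the risk in deriving renal carcinoma lines, where R-spondin1 and A83-01 help normal epithelium and the tumour can form organoids without them. There I would keep EGF and remove the pair.

But this kidney has no tumour, and tubular injury is my readout. Normal epithelium is exactly what I'm trying to grow, and omitting either factor reduces its growth. The cheaper bottle would just leave me with fewer organoids.

I'll make up the customary medium, with EGF, R-spondin1 and A83-01 all included, and use it from first plating through passage four.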